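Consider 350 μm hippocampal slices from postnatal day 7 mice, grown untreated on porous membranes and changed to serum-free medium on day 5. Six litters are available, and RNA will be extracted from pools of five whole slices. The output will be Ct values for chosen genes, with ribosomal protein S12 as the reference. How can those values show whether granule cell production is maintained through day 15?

Most people would first try NeuroD1, since differentiating progenitors express it. But a lysate's signal is cell number times transcripts per cell, summed over all cell types, so it need not track births. Here, for unsettled reasons, NeuroD1 stays approximately constant while production falls about tenfold. Doublecortin (DCX) does decline, much of the way within three days, so the baseline must be freshly cut slices.

Define ΔCt = Ct(DCX) − Ct(S12). Assuming doubling each cycle, relative DCX on day t is 2^[ΔCt(0) − ΔCt(t)].

This ratio understates the loss. Read it for direction on days 3, 7 and 15, and count newborn cells for magnitude or treatment effects.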